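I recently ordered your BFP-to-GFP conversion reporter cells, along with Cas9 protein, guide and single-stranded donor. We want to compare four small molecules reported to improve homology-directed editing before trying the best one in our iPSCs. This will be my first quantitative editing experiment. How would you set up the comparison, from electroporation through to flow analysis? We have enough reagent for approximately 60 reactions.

I'd pool electroporated cells and split them across compounds, so delivery is identical.

- Spend about six reactions optimizing. Start with 200,000 cells, 50 pmol Cas9, 60 pmol guide and 100 pmol donor per 20 µL, precomplexing Cas9 and guide for 15 minutes. Aim for 10 to 20% GFP, leaving room for improvement.
- Plate straight into each compound at one third, one and three times its published concentration, in duplicate, with matched DMSO. Wash out at 24 hours.
- Run three independent days at about eight reactions each, including mock and no-donor controls.
- On day five, collect 10,000 or more live singlets. GFP indicates HDR, double negatives indicate disruption, and BFP is mostly unedited.

Rank by HDR relative to DMSO and viable cell yield. Retitrate your best two in iPSCs, which are often more sensitive.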